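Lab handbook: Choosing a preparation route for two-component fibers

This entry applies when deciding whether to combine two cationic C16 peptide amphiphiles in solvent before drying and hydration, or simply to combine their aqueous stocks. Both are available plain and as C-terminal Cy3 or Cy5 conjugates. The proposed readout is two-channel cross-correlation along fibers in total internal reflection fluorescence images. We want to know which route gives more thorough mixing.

1. Do not pick a route from one dye assignment. Reversing Cy3 and Cy5 shifts the mean and distribution of correlations in these fibers, even at 5 mol%, and the bias cannot be assumed equal across routes.

2. For any image comparison, make both assignments by both routes, with several independent preparations in parallel. Preparation means that differ clearly more between assignments than among repeats show that labeling matters.

3. Make unlabeled mixtures and pure references by each route, so that the main comparison involves no dye.

4. Measure fully assembled samples by circular dichroism near 220 nm, across compositions at 40 µM total. Clear deviation from the composition-weighted pure signals suggests mixing, whereas additivity allows separate or segmented fibers.

5. Dilute 4 mM equimolar and pure fibers 100-fold into D2O and confirm that they remain. Follow each monomer's fully deuterated fraction by mass spectrometry for minutes to days, provided their masses differ. Converging kinetics suggest mixing and can break a tie from step 4.

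6. Adopt the route that steps 4 and 5 qualitatively favor.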